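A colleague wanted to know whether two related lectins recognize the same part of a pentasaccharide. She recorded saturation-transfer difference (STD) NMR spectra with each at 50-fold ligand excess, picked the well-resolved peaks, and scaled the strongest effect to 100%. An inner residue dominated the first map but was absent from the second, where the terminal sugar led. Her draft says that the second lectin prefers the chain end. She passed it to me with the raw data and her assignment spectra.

The draft needs one check before that conclusion can stand. Exchange between free and bound states can broaden a contacting residue until it gives no STD, even at this excess. Scaling then hands 100% to a surviving peak, and picking only well-resolved peaks hides the loss.

She should overlay each lectin's off-resonance spectrum on the free sugar, recorded in the same buffer at the same field and temperature. She should compare the width and height of every assigned signal, including in spectra without a relaxation filter. Signals already broad without protein are undetermined.

If the inner residue broadens severely only with the second lectin, that map should be withdrawn. Its replacement is a drawing that marks the broadened protons as probably involved, with unmeasurable STD, and separately marks those with clear STD. Both residues would then probably participate, and the lectins should be compared qualitatively. Adding a competitor should sharpen the affected lines if this reading is right.

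If neither lectin causes marked selective broadening, her percentages and comparison can stand.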